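Dear colleague,

An effect looks small whenever its control quietly produces some of it. Pharmacologists inject rats with vancomycin to provide a gut-sparing comparison for oral dosing. But repeated abdominal injections also lower metabolites linked to gut bacteria, possibly because drug arrives through bile, and subtracting that group can understate the microbes' contribution.

Similarly, researchers who block transmission in a fly neuron with tetanus toxin use an inactivated form for comparison. That form can nudge branching the same way, perhaps through leftover activity. Neither control is the blank it was meant to be.

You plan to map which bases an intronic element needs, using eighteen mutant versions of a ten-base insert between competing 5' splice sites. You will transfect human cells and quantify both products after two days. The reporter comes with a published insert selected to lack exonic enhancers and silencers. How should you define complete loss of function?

That definition needs a trustworthy floor, and a floor raised by the control swallows whatever activity lies beneath it. If you adopted the supplied insert, it would be your injected rat. Were it and your element both to favour the distal site, partly functional mutants would seem dead, and truly dead ones would seem to have become enhancers.

Exonic screening does not rule out an intronic element that suppresses the intron-proximal site, so a mutant level with that insert may retain just as much activity. Check all controls and their junctions for conserved intronic motifs too. Some will be active without any match, so transfect six to nine unrelated ten-mers, three times each. Remove only those with a motif and the corresponding shift, and say that you did. Define complete loss by the average of the others, and use their scatter to state how much residual activity you could have missed.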